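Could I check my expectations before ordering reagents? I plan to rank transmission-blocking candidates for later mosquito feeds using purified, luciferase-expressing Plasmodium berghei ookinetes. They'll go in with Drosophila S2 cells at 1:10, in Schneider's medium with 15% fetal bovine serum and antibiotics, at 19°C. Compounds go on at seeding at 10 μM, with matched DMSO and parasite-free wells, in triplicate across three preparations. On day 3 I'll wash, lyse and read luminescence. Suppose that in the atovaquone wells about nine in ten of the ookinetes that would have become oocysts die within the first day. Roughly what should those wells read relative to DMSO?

I'm really counting luciferase, so I'll follow the enzyme. It enters the well inside ookinetes, to an extent that depends on the promoter, and more is made as they round up and grow into oocysts. The S2 cells make none. When a parasite dies, synthesis stops and its enzyme is degraded, leaks into the medium or is digested by an S2 cell that engulfs the remains.

Could dead parasites still contribute light? Turnover is slower at 19°C, but these have been dead for at least two days, firefly luciferase is not especially durable, and the wash removes what has leaked. Ookinetes that stay alive without transforming could also carry signal, although they don't grow, tend to deteriorate and are exposed to atovaquone too. If these sources together left a drug-insensitive signal equal to a tenth of the DMSO reading, I would see 19% instead of 10%. To reach half of DMSO, they would need to supply about 45% of the control signal. That seems unlikely against growing oocysts, though a constitutive promoter would give a higher floor than an oocyst-active one.

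Next comes the wash, where loosely attached oocysts could leave with the S2 cells. Losing the same fraction from each well costs signal but preserves the ratio. I see little reason for a large selective loss, and pelleting the cells during washing would limit it.

Finally, lysis releases the enzyme from the survivors. They have spent three days in atovaquone and may be smaller and dimmer than controls. Half the enzyme per survivor would give 5%, which works against any residual signal and still ranks the compound as strongly active.

I would expect the atovaquone wells to read roughly 10% of DMSO after subtracting the parasite-free background, or about 90% inhibition, with roughly 5–20% being unsurprising. The plan is reasonable for ranking candidates for feeds.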